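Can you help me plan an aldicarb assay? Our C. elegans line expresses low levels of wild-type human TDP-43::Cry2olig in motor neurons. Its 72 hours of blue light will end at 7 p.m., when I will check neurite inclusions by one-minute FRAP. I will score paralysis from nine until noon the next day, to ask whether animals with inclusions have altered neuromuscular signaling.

Time the 72 hours to end at 9 a.m. and begin scoring immediately. These inclusions show no FRAP recovery through six hours of darkness but are gone at around twelve, so your fourteen-hour wait could leave none. Because other labs' results are mixed, verify the window in your line. Count inclusions per fixed neurite length at 0, 3, 6, 12 and 24 hours, with fresh worms each time, matched settings and unlit siblings. Complete the assay within six hours of lights-off and ahead of any decline.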